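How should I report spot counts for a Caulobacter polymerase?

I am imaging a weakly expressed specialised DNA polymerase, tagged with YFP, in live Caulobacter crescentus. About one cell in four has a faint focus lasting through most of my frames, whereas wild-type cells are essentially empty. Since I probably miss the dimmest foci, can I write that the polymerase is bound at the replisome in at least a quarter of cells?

The words "at least" assume that every counted focus is bound polymerase, and empty wild-type cells cannot establish that. Unfused fluorescent protein at low expression can look immobile in something like three cells out of ten. Your percentage is therefore no lower bound.

Make a strain in which the polymerase's promoter and translation signals drive YFP only. Verify similar brightness and growth, then count lasting foci by the same rule on several independent days. Your evidence is whatever the fusion shows beyond that strain and beyond day-to-day variation. Experience is mixed across labs, and Caulobacter may behave differently, so this is also your check on whether the problem applies.

If there is an excess, repeat with cells you have confirmed are not replicating. Persistence there could mean nonspecific DNA binding or slow diffusion.

Also tag replisome components with known copy numbers. Suppose a three-copy subunit clears background but a single-copy one and your polymerase do not. You would report no binding detected at three copies per fork, leaving fewer copies or brief visits possible.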